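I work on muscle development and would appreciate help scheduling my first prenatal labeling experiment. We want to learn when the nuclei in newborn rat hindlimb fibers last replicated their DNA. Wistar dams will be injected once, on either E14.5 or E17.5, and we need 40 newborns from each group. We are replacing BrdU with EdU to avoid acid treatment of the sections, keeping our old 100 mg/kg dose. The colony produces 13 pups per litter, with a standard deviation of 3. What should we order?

Change the dose before you order anything. EdU is harder on dividing cells than the same amount of BrdU, and the harm can build as those cells go on dividing. Once a single maternal dose exceeds roughly 25 mg/kg, rat litters may be smaller at delivery, on either of your injection days. Your average of 13 could then be quite optimistic.

1. Begin with 25 mg/kg, dating pregnancies from E0.5 on the sperm-positive day. The range of 10 to 25 mg/kg largely preserves litter size and labels neurons well. Support for that range is limited, and you will need to confirm it for your strain and for muscle.

2. Multiply the untreated mean by the fraction of pups you expect to retain to obtain the treated mean, m. With this lower dose, provisionally use a fraction of one, so m is 13.

3. Pick the smallest dam count, n, that makes n × m − 1.645 × 3 × √n at least 40. Four dams give about 42 pups with roughly 95% assurance. Your two groups therefore need eight pregnancies. For scale, a dose that cost a quarter of the pups would demand about a third more dams, although the real loss is uncertain.

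4. Split the order into batches. Compare early deliveries with your colony's history, scoring a lost litter as zero, and revise m if necessary.

5. Stain those first limbs alongside brain from the same animals as a positive control. If the signal is dim, work on permeabilization and use freshly mixed click reagents before giving more EdU.

6. If staining is strong but births are down, head toward 10 mg/kg before adding dams. If muscle really needs more than 25 mg/kg, pilot that dose and budget from its measured yield.

This plan covers one injection with collection at birth. Normal pup numbers do not guarantee healthy labeled cells.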